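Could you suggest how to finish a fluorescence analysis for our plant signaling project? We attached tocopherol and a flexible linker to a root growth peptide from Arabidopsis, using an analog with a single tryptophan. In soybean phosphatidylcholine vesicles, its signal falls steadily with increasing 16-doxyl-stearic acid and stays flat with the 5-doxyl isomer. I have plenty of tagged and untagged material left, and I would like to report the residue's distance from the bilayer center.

Begin by finding out whether water still reaches the tryptophan when vesicles are present. A buried residue usually responds to both of your probes. A response to 16-doxyl alone can come from an exposed one, probably because that mobile label snorkels to the interface. Calculate no distance from these curves, since you could land 1–2 nm too deep.

1. Titrate acrylamide into the conjugate in buffer and again with vesicles, exciting at 290 nm. Fit I₀/I = 1 + Ksv[Q], where I₀/I is unquenched over quenched intensity and [Q] is acrylamide concentration. Burial should lower the quenching constant Ksv sharply, whereas keeping roughly 60% or more fits a surface position. Run your untagged peptide alongside, because Ksv can fall by about a third without any binding.

2. Record emission spectra under both conditions. Brighter, bluer emission suggests burial. A peak near 350 nm, steady intensity or a red shift favors exposure. Anchoring can even uncover a tryptophan that was shielded within aggregates in buffer.

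3. Establish binding, because free peptide would also appear exposed. Titrate the conjugate into vesicles labeled with di-8-ANEPPS and read the 455/525 nm excitation ratio R at 670 nm emission. Fit R/R₀ = 1 + A[P]/(Kd + [P]). Here R₀ is the ratio without peptide, [P] is peptide concentration, A is the limiting fractional change and Kd is the apparent dissociation constant.

4. Read the results together. If the conjugate binds and stays accessible, put tocopherol inside the bilayer and tryptophan at or just above the headgroups. Claim burial only if strong protection and the spectra agree.

This interpretation rests on one PEG-linked peptide family in POPC, so it needs these checks in your soybean lipids. Snorkeling is inferred and does not fully explain a flat 5-doxyl curve, so verify that both probes entered the vesicles. Meanwhile, call surface placement a working model and state that depth was not determined.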